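A treatment aimed at one process may shift a connected one, and an endpoint sensitive to both cannot tell them apart.

In bacteria, aminooxyacetate is supposed to reduce hydrogen sulfide production, yet it can increase the gas given off. The probable explanation is that it inhibits chemically related enzymes that use sulfide up, while other enzymes go on making it.

In Arabidopsis, buds dosed repeatedly with potassium iodide to clear hydrogen peroxide develop petals with a stronger superoxide signal. Why is unknown, but a change in cell shape can no longer be pinned on peroxide alone. These cases share a problem of attribution, whatever their mechanisms.

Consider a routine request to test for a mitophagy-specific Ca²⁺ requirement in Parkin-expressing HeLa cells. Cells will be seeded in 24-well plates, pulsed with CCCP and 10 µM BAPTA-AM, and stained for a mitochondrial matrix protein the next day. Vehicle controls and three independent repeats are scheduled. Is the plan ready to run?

The chelator is our treatment, and general autophagy is the connected process that, like superoxide, would go unmeasured. Whereas sulfide consumption opposes gas release, autophagy promotes clearance. Suppressing it would therefore make the specific Ca²⁺ requirement look too large.

The plan needs a pilot. In Parkin-expressing RPE1 cells, 10 µM BAPTA-AM suppresses general flux, while 5 µM inhibits mitophagy without detectable flux loss. For HeLa, treat this as a suspicion to check.

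1. Load vehicle and 2.5, 5 and 10 µM BAPTA-AM, with and without CCCP, under the conditions planned for staining.
2. Incubate paired wells with or without 200 nM bafilomycin A1 for about 2 h.
3. Blot LC3-II, normalise for loading, and subtract the value without bafilomycin from the value with it.
4. Score clearance at a dose whose flux stays near vehicle. If no such dose inhibits clearance, make no mitophagy-specific claim.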